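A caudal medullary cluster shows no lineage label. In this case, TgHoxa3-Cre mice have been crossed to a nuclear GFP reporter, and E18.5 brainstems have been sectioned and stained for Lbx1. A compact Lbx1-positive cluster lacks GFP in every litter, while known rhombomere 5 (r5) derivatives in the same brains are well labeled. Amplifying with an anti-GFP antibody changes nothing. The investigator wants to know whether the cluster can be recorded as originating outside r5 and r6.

The cluster may come from caudal r6, where TgHoxa3-Cre fails to recombine. Good labeling in r5 says nothing about that region, and amplification cannot detect a reporter that was never activated.

To resolve this, repeat the cross with MafB-Cre, which spans r5 and all of r6. Run Egr2-Cre and TgHoxa3-Cre in parallel, keeping the reporter constant. In matched E11.5 embryos, take the back of the Egr2-Cre r5 stripe as the start of r6 and measure the caudal reach of the other lines. Do this locally, because the boundary evidence is sparse and strain or reporter may matter.

Next, divide GFP-positive, Lbx1-positive cells by all Lbx1-positive cells within the cluster for each animal. If only MafB-Cre labels it, caudal r6 is the likely source, but check that the neurons do not express Cre after differentiating. If MafB-Cre has full coverage and also leaves it blank, another origin is supported.

If no other line is obtainable, record that r5 and rostral r6 are excluded and caudal r6 was not tested.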